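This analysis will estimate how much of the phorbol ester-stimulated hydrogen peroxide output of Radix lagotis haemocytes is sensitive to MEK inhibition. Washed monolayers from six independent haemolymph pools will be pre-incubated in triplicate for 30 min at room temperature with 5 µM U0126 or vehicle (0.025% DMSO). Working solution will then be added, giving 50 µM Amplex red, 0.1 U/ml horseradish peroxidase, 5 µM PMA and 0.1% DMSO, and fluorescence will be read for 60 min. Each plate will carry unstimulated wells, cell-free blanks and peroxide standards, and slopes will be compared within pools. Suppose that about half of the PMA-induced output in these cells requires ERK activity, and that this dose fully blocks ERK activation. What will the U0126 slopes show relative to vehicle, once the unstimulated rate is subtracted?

The straightforward expectation is that U0126 slopes will be about half the vehicle slopes after subtraction of the unstimulated rate. PMA will still activate protein kinase C, so the output that does not need ERK will continue.

That reading could be undone if U0126, which has antioxidant activity, removed peroxide or interfered with its detection, exaggerating the inhibition. However, peroxidase captures peroxide within seconds to tens of seconds, far faster than a few micromolar of such a compound should consume it directly. Competition at the enzyme would have to overcome at least a tenfold excess of Amplex red, so U0126 would need to be an unusually good substrate to shift the result much. DMSO is low and matched between treatments, and the 30 min pre-incubation is too short for a substantial loss of cells to be likely at this dose.

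Fluorescence slopes will be taken over the same linear interval, after any activation lag, and converted to peroxide using the standards. Triplicates will be averaged, and the sensitive fraction calculated for each pool as 1 − (U0126 rate − unstimulated rate)/(vehicle rate − unstimulated rate). The mean and confidence interval will use the six pools as replicates.

The straightforward reading holds. Corrected U0126 slopes should be roughly 50% of vehicle, with some scatter among pools, indicating that about half of the PMA-induced output is sensitive to MEK inhibition.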